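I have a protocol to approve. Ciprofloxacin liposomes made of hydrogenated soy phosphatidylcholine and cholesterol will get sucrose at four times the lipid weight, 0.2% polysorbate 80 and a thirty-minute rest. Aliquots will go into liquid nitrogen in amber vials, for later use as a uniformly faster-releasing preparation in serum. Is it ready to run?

I am being asked to trust that a mixture will come out of the cold as it went in. A protectant that preserves a basic recipe need not preserve it with something added, and the cargo may change form too. Here I could lose the batch, or label a slow preparation as fast.

Polysorbate 80 agglomerates these liposomes on freezing even with sucrose. The reason is unknown, and I know of no safe concentration. Polysorbate 20 and Brij 30 survive, but swapping would mainly buy an initial burst, because the trapped drug crystallizes and escapes at about half its unfrozen rate.

So I will send the protocol back. For faster release throughout, we should skip freezing and add 0.2–0.4% polysorbate 20 under hypotonic conditions. If frozen stock is essential, we must accept a burst with a slow tail, pilot 0.05–0.2% polysorbate 20, and check the thawed vials for deposits and free drug.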